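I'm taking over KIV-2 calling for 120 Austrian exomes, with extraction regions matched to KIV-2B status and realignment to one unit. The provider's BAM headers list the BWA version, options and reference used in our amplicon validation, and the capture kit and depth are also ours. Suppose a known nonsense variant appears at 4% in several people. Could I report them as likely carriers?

Four percent might look like noise, but it is about what one altered copy among a few dozen gives, and our validation covers this depth.

I do notice that outsiders made the alignments from which I'll select reads. An upstream sorting can spoil a tested method when it follows different rules, since later steps can't recall what it excluded. With KIV-2, another pipeline can swap reads with neighbouring kringles, losing or inventing variants despite realignment.

That requires some difference in the first alignment, and the headers show none. Aligner, version, options and reference are the validated ones, so remapping would repeat work already done. I'll extract straight from the delivered BAMs, realign and call as usual, and report those people as likely carriers, with our normal accuracy.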